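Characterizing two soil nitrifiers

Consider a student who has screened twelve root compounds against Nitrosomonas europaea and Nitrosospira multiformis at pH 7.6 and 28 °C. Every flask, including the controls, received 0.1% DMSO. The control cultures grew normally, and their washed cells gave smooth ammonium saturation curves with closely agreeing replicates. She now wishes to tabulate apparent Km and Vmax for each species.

Her table requires new measurements without solvent. Even when growth is unaffected, 0.1% DMSO can reduce both constants by roughly 10% to one third. Since they fall together, the curve keeps its familiar shape, and agreement among replicates shows only precision. N. multiformis seems the more susceptible species, so the comparison between the two may also be distorted. The effect varies between laboratories and should be checked locally, as no standard correction exists.

She should split about four independent washed cultures per species into portions with and without DMSO, then run full substrate curves side by side at her original pH and temperature. Separate fits give each culture a with-to-without ratio for Km and another for Vmax. For each set of log ratios, she calculates the 95% interval as mean ± t × SD/√n and exponentiates the limits.

The screening controls are reusable only if both intervals lie inside a tolerance chosen beforehand, such as 0.90 to 1.10. Her table should give solvent-free means and confidence intervals, with any solvent bias listed separately.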